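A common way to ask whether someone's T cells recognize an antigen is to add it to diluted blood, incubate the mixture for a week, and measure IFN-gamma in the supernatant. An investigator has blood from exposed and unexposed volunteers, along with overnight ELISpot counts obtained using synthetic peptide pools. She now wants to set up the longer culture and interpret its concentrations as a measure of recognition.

Day-seven IFN-gamma accumulates as rare specific T cells meet antigen, divide and keep secreting. The signal therefore requires both responsive cells and sustained stimulation.

Suppose antigen decays roughly as C(t) = C₀ × exp(−kt), and stimulation requires a concentration above Cmin. Stimulation then lasts about ln(C₀/Cmin)/k. Whole blood contains proteases, which probably make k much larger for short peptides than for intact proteins. A brief pulse can satisfy an overnight assay yet fail to sustain a week's response, so a zero need not mean absent recognition.

It follows that she should use recombinant protein for the long culture. She should add 5 µg/mL to 1:10 blood, keep endotoxin below about 0.1 EU/mL, incubate for seven days at 37°C in 5% CO₂, and subtract each donor's background. Her peptides belong in overnight assays or isolated mononuclear cell cultures.

This mechanism is unproven, and findings vary between laboratories. She should check by running a known antigen in both formats at both durations in her two volunteer groups. Peptide responses confined to the overnight assay suggest a format artifact.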